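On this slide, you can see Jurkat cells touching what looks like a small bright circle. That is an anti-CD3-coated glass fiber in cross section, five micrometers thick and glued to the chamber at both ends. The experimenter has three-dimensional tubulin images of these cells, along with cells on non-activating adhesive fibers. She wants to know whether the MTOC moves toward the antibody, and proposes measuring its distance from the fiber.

Notice that the fiber spans the chamber and is anchored. Had that circle been a loose bead of similar width, we would worry, because Jurkat cells can engulf anti-CD3 beads, and an internal bead may lie near the MTOC without a surface synapse. We would then choose a flat stimulus. But a cell cannot carry this fiber off into its cytoplasm. So she should proceed as proposed, measuring from the MTOC to the fiber surface in three dimensions and comparing with the non-activating fibers. Shorter distances, allowing for cell spreading, support polarization.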